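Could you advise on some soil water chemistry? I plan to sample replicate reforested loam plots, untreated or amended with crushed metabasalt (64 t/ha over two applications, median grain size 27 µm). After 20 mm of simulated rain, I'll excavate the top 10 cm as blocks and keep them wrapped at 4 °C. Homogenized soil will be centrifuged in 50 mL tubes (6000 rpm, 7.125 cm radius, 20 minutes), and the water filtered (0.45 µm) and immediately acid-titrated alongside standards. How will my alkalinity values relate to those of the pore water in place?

Your values should closely approximate the alkalinity of the extractable pore water in place, averaged over the top 10 cm after that rain.

Could spinning release extra alkalinity from the metabasalt? Your settings give about 2,900g, producing stresses of very roughly a few megapascals. That compacts loam but does little to fracture 27 µm grains, and 20 minutes of silicate dissolution is negligible beside their time in the field. Cold, wrapped storage limits evaporation and biological change. Losing CO₂ raises pH but leaves alkalinity unchanged unless carbonate precipitates, which immediate titration guards against. You can therefore read an excess in the amended plots as a real difference in their pore water.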